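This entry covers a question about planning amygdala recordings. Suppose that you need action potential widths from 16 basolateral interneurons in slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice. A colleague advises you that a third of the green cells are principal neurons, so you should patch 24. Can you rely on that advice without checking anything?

Rely on finding principal neurons, but treat 24 as a starting budget.

1. Co-stain sections from about three mice for CaMKII and GABA. About a third of green cells carry CaMKII in this preparation, but your own fraction with CaMKII and no GABA, p, sets the workload.
2. Schedule at least 16/(1 − p) recordings to allow for exclusions.
3. Classify every cell by firing, confirming with recovered 0.2% biocytin fills, because roughly a quarter will be principal neurons however many you patch.
4. Report principal and unidentified cells separately, and continue until you have 16 identified interneurons.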